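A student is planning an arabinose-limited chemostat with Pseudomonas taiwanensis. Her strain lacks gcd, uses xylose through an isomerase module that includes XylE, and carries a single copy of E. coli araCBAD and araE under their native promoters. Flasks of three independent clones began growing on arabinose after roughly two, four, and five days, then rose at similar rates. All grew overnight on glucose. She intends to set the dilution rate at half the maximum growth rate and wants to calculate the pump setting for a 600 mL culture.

**1. Can she calculate the setting from these curves?**

She cannot do so yet. Takeoffs scattered over days suggest that each flask was overtaken by mutants. The slopes would then describe those mutants, and similar slopes could simply reflect similar mutations. A chemostat started from her original stock at half that rate could wash out or select a strain she did not intend to study.

The leading suspect is araE, which can impair arabinose growth in this background even in single copy under native control. Excess expression on induction is the likely cause, though it is unmeasured. Glucose does not induce the cassette, so healthy growth there does not clear it.

**2. How does she obtain a rate she can trust?**

She should confirm the background, including xylE, xylA, the evolved xylB, talB, and tktA. Next she should streak each late culture and retest colonies on 24 mM arabinose beside the original stock. She should sequence prompt growers from separate flasks, examining the cassette first. Repeated stops or frameshifts in one gene argue for removing it. A missense change calls for a deletion test, because the function may still be needed.

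The decisive step is to rebuild the change in the unevolved parent. If araE is implicated, she integrates only araC and araBAD with their divergent promoter region. She then follows independent clones on both sugars for up to a week, recording lag separately from μ, the slope of ln(OD) against time. She accepts the explanation when both match the evolved isolates.

**3. What pump setting follows?**

With the rebuilt strain's μ in reciprocal hours, the flow is 0.5 × μ × 600 mL per hour. Findings on added transport differ among labs, and existing uptake may be inadequate at a chemostat's low sugar concentration. She should check biomass and residual arabinose, and compare separate, weakly expressed transporter variants if uptake proves limiting.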